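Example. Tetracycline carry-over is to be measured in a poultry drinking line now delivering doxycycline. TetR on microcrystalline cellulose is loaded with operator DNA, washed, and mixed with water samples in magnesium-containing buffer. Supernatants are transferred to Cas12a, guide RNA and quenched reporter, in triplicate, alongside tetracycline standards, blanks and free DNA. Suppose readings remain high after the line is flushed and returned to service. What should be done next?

TetR releases its operator when it binds a magnesium–tetracycline complex, and Cas12a simply reports the freed DNA. Doxycycline is also a potent TetR inducer, and medicated water typically contains tens to hundreds of milligrams per litre, far more than is needed to trigger release. High readings are therefore expected once the line is back in service, even if flushing removed all the tetracycline. The standards and blanks cannot distinguish the two drugs.

Further flushing is not justified by these readings. Instead, send water from the inlet and far end of the line for LC–MS/MS, which measures the drugs separately. They are isomers, so specify a method that resolves them chromatographically.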